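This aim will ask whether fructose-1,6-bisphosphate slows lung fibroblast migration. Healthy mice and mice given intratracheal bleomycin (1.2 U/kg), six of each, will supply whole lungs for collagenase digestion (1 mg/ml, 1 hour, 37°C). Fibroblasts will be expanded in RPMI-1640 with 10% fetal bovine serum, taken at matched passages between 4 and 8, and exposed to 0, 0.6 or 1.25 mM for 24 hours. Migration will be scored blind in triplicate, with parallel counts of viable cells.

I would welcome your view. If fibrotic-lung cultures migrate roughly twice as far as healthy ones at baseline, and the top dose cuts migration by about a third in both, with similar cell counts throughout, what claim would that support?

Let's start with what culture might erase. Four to eight passages means roughly 6 to 16 doublings on stiff plastic, which could make the two groups converge. But we still see a twofold gap at matched passage, so a difference linked to the source lungs has survived, even if its size in vivo differs.

Could we be seeing fewer cells? Division over 24 hours can help fill a gap, but losing a third of the migration that way would need a sizeable shortfall in numbers, and our counts are similar.

What about the medium? At 1.25 mM, a sodium salt adds roughly 5 mOsm to about 290, which is negligible. The compound binds calcium and magnesium weakly, so we would expect most of the roughly 0.5 mM or more of each to stay free, probably ample for adhesion. Serum phosphatases may consume some compound, but that would mainly understate its potency.

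So we can claim that adding 1.25 mM fructose-1,6-bisphosphate slows cultured mouse lung fibroblast migration by about a third, without reducing viable cell numbers. Setting healthy baseline at 1, we go from 1 to 0.67 and from 2 to 1.33. The proportional effect is shared, so it shows no selectivity for fibrotic cells, which remain faster than untreated healthy ones. Mechanism and benefit in vivo remain separate questions.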